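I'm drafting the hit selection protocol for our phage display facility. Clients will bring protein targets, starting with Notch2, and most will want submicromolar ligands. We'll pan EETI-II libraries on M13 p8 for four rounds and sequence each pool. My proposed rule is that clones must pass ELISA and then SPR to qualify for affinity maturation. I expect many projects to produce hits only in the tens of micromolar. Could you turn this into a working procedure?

Add a second way to qualify. With Notch2, a clone that dominates sequencing can miss both of your gates yet produce a submicromolar descendant. That comes from one campaign, so have the recovery test below decide for each client's target.

Projects whose confirmed hits are already near the goal can go to ordinary maturation. For those at tens of micromolar or worse, use this procedure.

1. Flag any clone that climbs by about round two and becomes dominant, whatever its assay results.

2. Apply the key test. Pan it and unmodified scaffold phage once at equal input, plus and minus target, and titer with no amplification. Accept it if recovery is target-dependent and above the scaffold's, and reject it otherwise. If testing is impossible, accept it provisionally. Add a known competitor when available to look for overlapping sites, but don't require inhibition.

3. Always run an accepted clone in parallel with the best confirmed binder.

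4. Scan all non-cysteine positions singly with equally pooled NNK oligos, covering the never-randomized loops too. Select once in solution at 200 nM biotinylated target and once on solid phase at 20 nM.

5. With F0 and F1 as residue frequencies before and after selection, calculate (F1−F0)/(1−F0) for gains and (F1−F0)/F0 for losses.

6. Use the scores to design p8 libraries, with one full NNK library per untouched loop and one 70:10:10:10 parent-biased library of the original loops. Run one solution and three solid-phase rounds.

7. Reclone about ten leaders for monovalent p3 display, and require ELISA signals above twice BSA background.

8. Give each survivor two p3 libraries, fully randomizing a secondary loop with residue preferences in one and softly randomizing the original loops in the other. Run one solution and four solid-phase rounds.

9. Measure several folded synthetic descendants of each parent by SPR. Tell clients to expect mostly micromolar values, and deliver the tightest binder from either lineage.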